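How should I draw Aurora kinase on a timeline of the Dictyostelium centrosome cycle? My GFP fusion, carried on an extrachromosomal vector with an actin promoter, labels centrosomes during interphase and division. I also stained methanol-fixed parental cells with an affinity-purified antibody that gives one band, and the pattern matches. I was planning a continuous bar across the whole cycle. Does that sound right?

Matching patterns like these can arise even when a kinase visits for only minutes. The vector supplies surplus protein that can bind outside the normal window, and the antibody may recognize a similarly sized, permanent centrosomal protein. Thus neither validates the other. The antibody explanation has little direct support, so test it on depleted cells if you can.

Get the bar's endpoints from a knock-in. Put mNeonGreen in place of the endogenous stop codon, without an extra promoter, and check the locus by PCR. Fix a faint signal with tandem mNeonGreen, because a stronger promoter recreates the ambiguity.

Coexpress red tubulin and image in low-fluorescence medium containing 2 mg/mL ascorbic acid, collecting about ten planes at 0.3 µm spacing every 15 seconds. Start on interphase cells and set zero at microtubule breakdown. Plot early events at t/A and late ones at (t−A)/(C−A), for event time t, anaphase onset A and cytokinesis C.

Provided growth, development and mitotic length are normal, draw that interval and mark any remainder "not detectable."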